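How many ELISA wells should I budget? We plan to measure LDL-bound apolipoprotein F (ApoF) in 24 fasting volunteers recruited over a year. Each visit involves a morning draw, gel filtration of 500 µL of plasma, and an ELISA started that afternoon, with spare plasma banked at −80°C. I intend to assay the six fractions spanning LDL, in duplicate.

Best answer: With a year-long study and a freezer, I first ask how long the measured material waits, because slow changes need time to build up. Chemists meet this when a normally stable trifluoromethyl group occasionally becomes an acid during weeks of crystal growth. In frozen plasma, ApoF leaves LDL over months and turns up at about 96 kDa, so archive users need extra wells to add that peak back.

Your measured plasma is never stored, however. It goes from donor to column on the same day, so the LDL fractions are enough. Budget 24 × 6 × 2 = 288 wells, plus standards, blanks and controls for each assay day.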